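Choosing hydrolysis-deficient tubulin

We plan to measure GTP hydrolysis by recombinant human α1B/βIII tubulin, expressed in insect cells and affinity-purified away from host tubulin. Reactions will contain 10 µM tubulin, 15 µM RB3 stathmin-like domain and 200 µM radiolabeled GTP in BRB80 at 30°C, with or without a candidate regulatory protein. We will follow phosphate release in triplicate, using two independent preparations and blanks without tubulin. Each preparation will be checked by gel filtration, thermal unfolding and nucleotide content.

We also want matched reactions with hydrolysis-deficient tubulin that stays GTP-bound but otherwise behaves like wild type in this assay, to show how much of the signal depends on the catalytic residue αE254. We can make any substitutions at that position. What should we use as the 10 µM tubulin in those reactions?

Each RB3 stathmin-like domain binds two tubulin dimers, so 15 µM gives you three times the capacity needed for 10 µM tubulin. Nearly all of it should sit in curved, soluble complexes, with αE254 of one dimer facing the exchangeable GTP of the other. The mutant therefore needs to resemble wild type within that complex.

The main worry with hydrolysis-deficient tubulin is that it nucleates readily and forms very stable microtubules. With free tubulin, you could end up comparing mutant polymer against soluble wild type. Here, excess RB3 should suppress assembly, which also makes any effect of the substitution on lattice geometry largely irrelevant. Host tubulin could contribute activity, but your purification addresses that, and your gel filtration, unfolding and nucleotide checks should expose a damaged protein.

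That leaves the choice of side chain. Aspartate keeps the carboxylate and risks retaining enough activity to blur the comparison. Glutamine is closest in size, but it loses the charge just as alanine does, so it does not guarantee more native behavior, and its amide might still help position the attacking water. Alanine removes the catalytic group outright. Because the residue lies on the surface of the individual dimer, I expect little effect on folding, and RB3 should hold the two dimers together through its extensive contacts elsewhere.

The mutant signal need not fall to zero. The second exchangeable site in each complex has no α subunit facing it, and any slow hydrolysis there, or from a contaminating enzyme, should persist. Your blanks will account for background that does not come with the tubulin, and the remaining difference between wild type and mutant estimates the contribution that depends on E254.

Use α1B E254A/βIII as the entire 10 µM, prepared like wild type and assayed with the same RB3 concentration, with and without the regulator. I am fairly confident that this standard mutant is the right control for these conditions.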